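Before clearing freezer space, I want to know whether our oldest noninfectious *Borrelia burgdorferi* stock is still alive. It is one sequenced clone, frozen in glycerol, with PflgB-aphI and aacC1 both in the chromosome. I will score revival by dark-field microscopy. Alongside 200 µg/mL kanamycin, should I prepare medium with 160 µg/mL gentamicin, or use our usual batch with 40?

Contaminants could turn the medium yellow, but you will be looking directly for motile spirochetes. The subtler issue is that a gene installed for one purpose may produce a result credited to another.

PflgB-aphI can raise the gentamicin concentration that stops growth from about 20 to 80 µg/mL. When aacC1 is being introduced, untransformed cells therefore survive 40, and you need at least 80, checked on the parent first. But that misleads only when growth serves as evidence of aacC1.

Your clone's genotype is settled, and your question is whether it lives. Whichever cassette protects a swimming cell, that cell is alive, so a higher dose would add nothing. Use the usual batch at 40 µg/mL, incubate at 34°C, and look for multiplying spirochetes as you would after any thaw.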